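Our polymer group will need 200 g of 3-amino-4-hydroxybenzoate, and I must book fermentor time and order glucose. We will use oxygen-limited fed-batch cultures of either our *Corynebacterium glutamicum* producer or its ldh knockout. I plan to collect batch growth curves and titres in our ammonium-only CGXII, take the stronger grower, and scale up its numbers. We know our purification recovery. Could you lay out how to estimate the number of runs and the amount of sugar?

Settle the strain and medium first, because both estimates depend on them. In your medium, expect the knockout to grow poorly but make more product, so taking the stronger grower could commit you to extra runs. Urea improves the knockout's growth, for reasons still unknown. In fed-batch with urea, expect its titre and yield to be about a third above the parent's. That rests on one strain in a lysine-producing background at small scale, so book from your own measurements.

1. Set up replicated batch cultures of both strains, with and without urea. Compare doses, since no best dose is established.
2. Keep volume, agitation and aeration identical, along with temperature and pH. A dissolved oxygen reading of zero does not tell you that oxygen supply is equal.
3. Measure biomass, titre and by-products at common times. Urea's own effect on production is not established, so look at titre in both strains. Product per biomass is not enough, since poor growth alone can inflate it.
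4. If urea improves the knockout's growth without costing titre, use it for both strains in fed-batch. If both gain equally, adopt it as a general medium improvement. If it does nothing, look for another limit, but keep the knockout if its titre is good.
5. Run both strains in fed-batch in the same medium, and choose on titre and yield. Measure acids again, because with urea the knockout makes about 1.5 times the parent's acetate and temporarily about twice its succinate.
6. Repeat the comparison at your production scale if that is larger.
7. Calculate runs as 200 g ÷ (titre in g/L × harvest volume in L × fractional recovery), rounding up.
8. Calculate glucose consumed as runs × titre × harvest volume ÷ yield in g/g, and add the sugar left unused at harvest.

Make the booking and the order from the winning strain's fed-batch figures.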